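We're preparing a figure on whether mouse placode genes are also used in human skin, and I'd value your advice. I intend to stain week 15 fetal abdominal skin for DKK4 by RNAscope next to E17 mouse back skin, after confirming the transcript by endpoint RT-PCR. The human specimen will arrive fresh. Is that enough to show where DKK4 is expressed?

A quick reading would probably blame the human probe, because you should expect a PCR band, bright mouse placodes and a blank human section. Uncultured human fetal skin yields the band while giving essentially no DKK4 staining. Week 14 torso is blank, and your week 15 sample should behave similarly.

Split the specimen when it arrives. Fix one part promptly and co-stain for DKK4 and EDAR, with a negative control probe. EDAR will locate the placodes.

Keep the remainder on filters at 37°C for about 20 hours in DMEM with 5% fetal bovine serum, adding either vehicle or 250 ng/mL WNT3A with 500 ng/mL RSPO2. That treatment gives strong signal in week 12 scalp and is your starting point for validating the probe.

Build the figure from four panels with species-matched probes: mouse, uncultured human, vehicle and stimulated. Only the uncultured human panel speaks to native human expression. If its placodes are blank while the stimulated skin stains, write that DKK4 is below in situ detection in week 15 abdomen.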